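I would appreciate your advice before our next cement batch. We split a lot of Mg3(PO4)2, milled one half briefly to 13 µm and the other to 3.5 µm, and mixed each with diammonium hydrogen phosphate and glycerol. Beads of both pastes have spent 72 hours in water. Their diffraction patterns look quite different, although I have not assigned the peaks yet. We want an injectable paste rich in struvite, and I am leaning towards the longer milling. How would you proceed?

Such differences arise when pastes form different hydrates as water replaces glycerol. Fines seem to impede that exchange, even in beads, so water-poor dittmarite can almost entirely supplant struvite while conversion stays similar.

Build your batch on the 13 µm half. If it injects poorly, combine three parts with one part of the finer powder, keeping salt and liquid proportions constant, and compare plateau forces. Reduce the fines as far as handling allows. Evidence beyond one formulation is lacking, so confirm both hydrates by Rietveld refinement now and at one week.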